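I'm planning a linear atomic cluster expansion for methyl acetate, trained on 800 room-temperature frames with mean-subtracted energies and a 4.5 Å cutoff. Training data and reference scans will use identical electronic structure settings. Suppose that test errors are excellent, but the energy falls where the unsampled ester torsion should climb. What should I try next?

Best answer: Most people would suspect mismatched levels of theory, but your settings are identical. Look instead for something imposed before fitting, because the estimated quantities soak up its error. In condensate rheology, assuming one relaxation process when two matter can yield a rearrangement time that is far too short.

Your imposition is the mean. Interaction terms vanish for separated atoms, so it gives those atoms the molecule's stability. The fit needs no binding well, which is probably why a barrier can turn into a false minimum without any bond breaking.

Change the reference first. Calculate each isolated element in its ground spin state with those same settings, and fix the one-body terms there. Refit energies and forces with no centring or free intercept. Test errors may worsen slightly, so judge by the torsion, which should now climb. If dips remain, strengthen the smoothness penalty and check a fresh scan.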